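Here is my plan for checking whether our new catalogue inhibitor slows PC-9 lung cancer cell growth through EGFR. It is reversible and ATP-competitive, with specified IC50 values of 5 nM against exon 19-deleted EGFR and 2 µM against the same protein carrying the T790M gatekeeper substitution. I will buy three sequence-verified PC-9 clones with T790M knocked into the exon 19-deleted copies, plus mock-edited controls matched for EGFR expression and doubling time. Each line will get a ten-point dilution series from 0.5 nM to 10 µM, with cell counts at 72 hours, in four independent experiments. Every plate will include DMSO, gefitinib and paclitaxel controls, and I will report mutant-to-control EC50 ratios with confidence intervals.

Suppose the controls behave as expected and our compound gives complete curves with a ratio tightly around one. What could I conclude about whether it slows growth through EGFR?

Your compound's specified potencies differ 400-fold, so if inhibiting exon 19-deleted EGFR set its effect on growth, the T790M clones should need far more of it. The main question is whether anything could erase that shift while the effect remained on target.

Those IC50 values presumably come from purified kinase, whereas in cells the compound faces millimolar ATP. That can change the size of the shift, but T790M tends to preserve or increase affinity for ATP, so I would not expect competition to close the gap. Gatekeeper tests can also mislead with covalent drugs such as osimertinib, which still inhibit the mutant, but yours is reversible and specified to lose potency against it.

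PC-9 cells carry several EGFR copies, so incomplete editing or remaining wild-type receptor might have been a concern. However, your substitution is verified in the driver copies, and gefitinib resistance would show directly that the edited receptor sustains growth when sensitive receptors are blocked. Matched expression and doubling times remove the obvious distortions of a 72-hour count, equal paclitaxel responses argue against a general change in drug sensitivity, and three clones make a clonal accident unlikely. Complete curves and a tight interval also mean that the ratio reflects real equivalence, with neither EC50 lying beyond your dilution range.

What the result cannot show is that the compound leaves EGFR untouched. It could inhibit EGFR while also hitting something else that stops growth at similar or lower concentrations, in which case protecting EGFR alone would rescue nothing. Nor would it tell you whether that other activity is a specific target or general toxicity.

You could therefore conclude, with good confidence, that inhibition of the driver EGFR does not account for the compound's growth potency in PC-9 cells, and that some other activity is sufficient to slow their growth. This takes the supplier's specification as accurate for the material in your vial, which I would state when reporting it. The design supports that reading, so go ahead as planned.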